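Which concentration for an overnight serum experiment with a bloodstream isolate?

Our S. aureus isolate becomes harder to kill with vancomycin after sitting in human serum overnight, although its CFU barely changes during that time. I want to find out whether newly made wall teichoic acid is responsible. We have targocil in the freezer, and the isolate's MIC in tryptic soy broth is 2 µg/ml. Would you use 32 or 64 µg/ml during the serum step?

I wouldn't rely on either. With non-growing cells in serum, even 128 µg/ml targocil can let D-alanylated teichoic acid climb above the broth level. You could see identical killing and wrongly rule the polymer out.

Target TarO, the pathway's first step, instead of relying on export inhibition. Tarocin A1 at 64 µg/ml and tunicamycin at 128 µg/ml can each stop the climb. Run them separately for the entire incubation and look for agreement, since tunicamycin can hit peptidoglycan too. Include exponential broth and drug-free serum controls, stick to one serum batch, and make sure CFU holds steady.

Above all, measure what happened. Extract teichoic acid from matched cell numbers, quantify it on a native polyacrylamide gel with alcian blue, and assay its D-alanine enzymatically. You want (inhibitor − broth)/(serum − broth) around zero for both. If it isn't, change the dose or compound. These recommendations come from just one strain background, so your isolate may differ.

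Then add vancomycin to every group in serum, broth controls included, and check peptidoglycan before crediting teichoic acid with any difference.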